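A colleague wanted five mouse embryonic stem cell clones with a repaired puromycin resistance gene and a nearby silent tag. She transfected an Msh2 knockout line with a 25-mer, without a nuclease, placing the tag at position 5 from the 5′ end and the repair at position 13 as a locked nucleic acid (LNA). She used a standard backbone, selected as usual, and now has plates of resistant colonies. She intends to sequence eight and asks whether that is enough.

Eight will probably give her about one tagged clone. Resistance reports only the central change. After annealing, an unidentified endonuclease apparently removes the first six to eight nucleotides, and any cut between the two changes discards the tag.

She should reorder the oligo with phosphorothioates at linkages 5–6, 6–7 and 7–8, keeping the central LNA, ordinary DNA at position 5, and phosphodiesters elsewhere. This can raise retention from roughly one colony in ten to roughly nine in ten.

Placement decides the outcome. Protecting the 5′ terminus does not help, because the cut is internal. Shifting the block to positions 8 through 11 rescues only about half, probably because cleavable bonds remain beside the tag.

The evidence comes from one reporter locus, so she should pilot both oligos on generously seeded plates and compare resistant colonies per cell multiplied by the tagged fraction. If retention reaches 70%, ten colonies give a 95% chance of five tagged clones. With her present plates, she should budget for about eighty.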